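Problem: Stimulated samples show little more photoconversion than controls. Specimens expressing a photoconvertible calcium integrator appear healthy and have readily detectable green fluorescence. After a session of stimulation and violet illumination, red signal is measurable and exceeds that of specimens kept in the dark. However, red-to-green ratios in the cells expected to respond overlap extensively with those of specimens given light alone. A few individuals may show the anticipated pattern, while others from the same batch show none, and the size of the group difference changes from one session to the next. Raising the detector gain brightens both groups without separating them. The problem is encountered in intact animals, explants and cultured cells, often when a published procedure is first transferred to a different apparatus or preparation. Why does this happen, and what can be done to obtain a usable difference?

Most often, the violet light is poorly matched to the calcium response. Conversion also occurs slowly at resting calcium, so light delivered outside the response adds background, and excessive exposure drives both groups toward saturation. Red signal above dark controls shows that conversion works, and detector gain cannot improve the contrast.

First confirm that the cells respond on this apparatus, since unreliable stimulus delivery, adaptation or anesthesia would explain the variation between individuals. Image a few specimens live, using a calcium indicator or, with CaMPARI, the dimming of green fluorescence. If responses are absent or fade, correct delivery, reduce anesthetic or lengthen rests. If they are reliable, restrict illumination to their peak, starting with 1 to 2 second pulses every 30 to 60 seconds. Shorter pulses can come too early, because CaMPARI2 may convert best when light starts about 500 to 750 ms after a brief stimulus. That lag may not hold in every preparation, so compare a few onsets between 0 and 1 second.

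Next, measure irradiance at the specimen, standardize its position and compare one quarter, half, full and double the pulse count, each with light-only controls. Choose the dose giving the best separation. If controls remain high, suspect activity evoked by handling or the light itself, and allow longer settling or reduce intensity.

Include a positive control, such as high potassium or ionomycin, and compare background-subtracted ratios per specimen within each session. If only that control separates, try a higher-affinity variant for weak responses, a lower-affinity one for high resting calcium, or live imaging.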